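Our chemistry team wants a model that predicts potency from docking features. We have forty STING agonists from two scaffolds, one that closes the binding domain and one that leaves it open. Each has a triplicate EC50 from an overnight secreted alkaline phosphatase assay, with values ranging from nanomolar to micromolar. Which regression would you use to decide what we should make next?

Check the training values before choosing a regression. Phosphatase builds up in the medium, and slower compounds may still be gaining potency when faster ones have stopped. A model could learn a scaffold advantage that depends largely on your harvest time, however good the triplicates are.

Choose several compounds from each scaffold and collect complete curves at 8 and 24 hours on separate days, diluting far enough to capture a hundredfold movement. For each, compute S = EC50(8 h) / EC50(24 h). The gap between any two changes by the quotient of their S values, so compare log S across experiments. Next, dose each at its own 24-hour EC80 and compare when normalized phospho-STING rises and peaks.

Similar shifts support fitting a simple ridge regression to your log EC50 values for that window. Unequal shifts call for more time points, remeasuring the set and modeling each time separately. Do not apply a correction per scaffold. Evidence linking binding mode to speed is thin, which is why you should test several members of each.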